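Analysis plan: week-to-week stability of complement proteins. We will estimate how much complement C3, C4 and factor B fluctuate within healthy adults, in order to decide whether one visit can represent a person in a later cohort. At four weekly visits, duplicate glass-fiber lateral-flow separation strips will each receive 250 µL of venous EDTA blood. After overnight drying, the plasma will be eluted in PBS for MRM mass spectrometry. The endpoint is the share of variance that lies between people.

Cut every strip at the same position: one 1.5 × 1.7 cm piece, beginning about 5 mm beyond the red cells and ending at about 20 mm. On the design for which these distances hold, the omitted band gives nearly twofold more protein per area than that piece. Including it at some visits would masquerade as biological fluctuation. If another design is purchased, first compare total protein per area in equally eluted 5 mm sections of three strips from one draw, and start where recovery plateaus.

Next, measure each eluate's total protein and compute:

Adjusted response = response × (mean total across strips ÷ the strip's own total).

Consistently cut replicates still shift up or down across the whole panel. For proteins that perform well in liquid plasma, this adjustment lowers the average coefficient of variation by more than half, to about the liquid value.

Partition log adjusted responses into person, visit and replicate components. Because adjustment removes real differences in total protein, tabulate the raw analysis alongside it. Base the number of cohort visits on the adjusted components, describing each marker relative to total protein.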